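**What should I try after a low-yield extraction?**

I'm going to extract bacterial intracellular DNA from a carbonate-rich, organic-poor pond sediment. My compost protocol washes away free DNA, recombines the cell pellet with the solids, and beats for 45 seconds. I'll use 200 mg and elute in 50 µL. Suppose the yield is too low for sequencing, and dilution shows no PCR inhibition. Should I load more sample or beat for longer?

**Best answer**

Both options assume that everything in the tube is a source of DNA. Material present during lysis can also be a sink, perhaps because it adsorbs DNA or shields cells. When that loss outweighs the cells it carries, adding material makes matters worse.

Your recombination step is the suspect. It can pay off in compost yet leave under 1% recovery in sediment, even at 200 mg. You might write off a usable sample as nearly barren.

Try leaving the solids out. Wash with 800 µL of 0.12 M sodium phosphate (pH 8) plus 50 mg of acid-washed polyvinylpolypyrrolidone, then twice with 400 µL of buffer, spinning each time at 500×g for 10 minutes. Pool the supernatants, spin at 10,000×g for 30 minutes, and bead-beat just that pellet. Keep the spins at 4 °C.

Not every lab sees a benefit, so test it on replicates spiked with whole gram-positive and gram-negative cells. Compare pellet, solids and their combination in the same buffers, and drop the recombination if the pellet alone wins.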